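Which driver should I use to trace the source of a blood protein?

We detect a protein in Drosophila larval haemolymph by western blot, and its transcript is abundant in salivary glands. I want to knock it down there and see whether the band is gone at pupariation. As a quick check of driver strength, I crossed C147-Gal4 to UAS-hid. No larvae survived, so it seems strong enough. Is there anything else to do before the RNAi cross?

Yes, pick another driver. Larvae can pupariate without salivary glands when given soft food, so complete lethality suggests that C147 also reaches vital tissues. If your band vanished, you could not tell which organ had been making the protein. AB1, T155 and 34B are lethal with hid too, so swapping among them won't settle it.

Try hsp70-Gal4 from the GawB vector, with no heat shock at any point. Left uninduced, it expresses in the glands through all three instars, without detectable reporter elsewhere. Your hid cross then becomes a demanding specificity check, where a pass means living animals with no glands.

Start by confirming the construct, as heat-shock lines aren't interchangeable. There is a third-chromosome insertion that works. Put it over UAS-nuclear-GFP and look at each instar at your working temperature to make sure the glands are all you see. Next, cross it to flies with UAS-hid plus that reporter.

Raise the offspring at 25°C from laying until pupariation, and keep every handling step under 30°C. Otherwise Gal4 may come on all over. People often boost RNAi at 29°C, and the reporter is still gland-specific there, but you would have very little safety margin.

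Feed newly made yeast paste, around half dry yeast and half water, and don't let it crust over, since the glands probably help lubricate meals. You want glands absent with hid, plain to see with GFP alone, and no stray green nuclei.

There is no established survival figure, so score a small batch first. If a fraction p of hatchlings pupariates and you want N glandless puparia for blots, start at least N/p, using p's lower confidence bound.

Once the driver passes, run the RNAi and its controls under identical conditions. The evidence here is qualitative, and survival can't reveal expression in tissues the larva can spare, so also check your transcript in other candidate organs.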